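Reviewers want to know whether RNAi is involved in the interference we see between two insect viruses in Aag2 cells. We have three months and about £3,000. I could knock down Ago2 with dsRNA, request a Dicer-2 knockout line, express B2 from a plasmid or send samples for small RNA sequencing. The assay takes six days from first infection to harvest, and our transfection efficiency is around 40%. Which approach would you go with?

I'd request the Dicer-2 knockout and its matched parental clone, since the defect lasts all six days in every cell. First check that it tolerates your first virus. Without RNAi, some harmless viruses become cytopathic, and damaged cells support the second virus poorly, mimicking interference even at matched densities.

Start the transfer paperwork today. Follow both lines with the first virus alone through day six, comparing each with its own mock by microscopy and MTT. If they stay comparably healthy, confirm that interference occurs in the parental clone, then run single and double infections in both lines three times. Compare the fold interference within each line, since both viruses may grow better without Dicer-2. Verify the defect with a luciferase silencing assay.

- Ago2 knockdown is the backup I'd start now, for a few hundred pounds. Treat two days before infection, repeat around day two or three, and include GFP dsRNA controls and the same viability check. dsRNA delivery often beats plasmid efficiency, but check knockdown at harvest, as partial depletion makes a negative result weak.
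- B2 is the poorest fit, because the untransfected 60% could mask any effect.
- Small RNA sequencing shows whether the viruses are diced, but cannot show that this causes interference. Add it if the knockout changes the result, proves too sick or the reviewers specifically asked. Look in parental cells for 21-nucleotide RNAs from both strands of any sequence the viruses share.

If the cells haven't shipped by week four, make Ago2 your main experiment. Interference that persists in a healthy knockout still answers the reviewers, provided you describe it as independent of Dicer-2, since the piRNA pathway remains active. In a damaged knockout, it leaves Dicer-2's role unresolved.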